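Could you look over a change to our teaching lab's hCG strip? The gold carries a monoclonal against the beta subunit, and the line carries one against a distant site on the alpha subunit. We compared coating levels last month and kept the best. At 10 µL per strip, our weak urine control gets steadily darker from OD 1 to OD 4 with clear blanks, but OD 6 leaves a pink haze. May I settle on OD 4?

Yes, use OD 4. Extra conjugate can weaken a line when detector and capture antibodies compete for the same or overlapping epitopes, although this varies between labs and needs checking in each such assay. Your antibodies bind well-separated sites, so the detector leaves the capture site free. You have also already tuned the coating. Your series means what it appears to mean: more gold gives more signal until background intrudes. Keep the volume at 10 µL, and confirm the detection limit with replicated hCG dilutions and negative urine.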